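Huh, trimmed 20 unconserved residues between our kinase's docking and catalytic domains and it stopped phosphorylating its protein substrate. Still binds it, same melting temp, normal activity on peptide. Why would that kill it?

You probably made the linker too short for the docked substrate's phosphosite to reach the active site. Binding, folding and peptide activity wouldn't need that reach. In order of likelihood, I'd test these:

1. Length is what matters. Refill the gap with 20 glycine and serine residues. Rescue means it's a spacer, and adding back 5, 10 or 15 will find the minimum.
2. The linker sets domain orientation. If the flexible refill fails, try a helical one, varying its length by single residues.
3. You removed a motif or regulatory phosphosite. If only the native sequence works, substitute it in five-residue blocks.

Compare initial rates at subsaturating protein substrate, since high concentrations can mask docking defects. If you just need active enzyme, restore the original linker.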